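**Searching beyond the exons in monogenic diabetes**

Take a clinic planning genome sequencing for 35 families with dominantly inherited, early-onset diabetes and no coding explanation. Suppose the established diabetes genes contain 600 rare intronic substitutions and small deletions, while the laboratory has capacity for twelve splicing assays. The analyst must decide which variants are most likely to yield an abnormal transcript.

This job needs two lists. SpliceAI or CADD supplies the first in the ordinary way. The second covers branchpoints, where cutoffs of 0.5 and 20 retain only about a tenth of known pathogenic human variants. A change there can have a SpliceAI score of zero and still cause severe missplicing. The reason for the low scores is unsettled, but choosing by location works regardless.

To build the second list, submit the entire quality-checked VCF to BPHunter. Select changes at positions −2 to 0 of branchpoints situated 3–100 nucleotides upstream of acceptors, and keep those earning at least 3 of its 10 points. Whole-motif deletions and changes at 0 or −2 take precedence. The most persuasive sites have few alternatives in their intron, fit the consensus, appear in multiple sources and rarely vary in the population.

Thus a substitution destroying an intron's only branchpoint merits an assay even if SpliceAI gives it 0.01. The clinic should share its twelve assays between the leaders of both lists, using exon trapping to compare skipping and retention with reference alleles.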